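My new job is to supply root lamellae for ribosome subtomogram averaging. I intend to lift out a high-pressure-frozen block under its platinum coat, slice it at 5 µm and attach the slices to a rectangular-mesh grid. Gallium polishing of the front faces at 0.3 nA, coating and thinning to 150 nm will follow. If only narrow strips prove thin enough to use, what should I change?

Following the beam through each step, I find one where it meets naked sample on its way to making a supposedly flat wall. Any roughness it meets there is probably reproduced as ridges on the wall. Coating would preserve that pattern, leaving weak spots through which thinning runs ahead.

For my slices, that step is the polish, because their tops were inside the block when it was coated. Narrow usable strips could well be curtains spreading from gaps in the front platinum. I would lose particles to the thick bands, and turning the current down might cost hours without recovering them.

My first change will be to cap, then polish, then coat. I'll start with 20 seconds of organometallic platinum on the tops, a 1 nA cleaning cross-section at 30 kV through it, and 60 seconds on the faces at about 10°. Reports from elsewhere are mixed, so a spare slice goes first, to see whether its streaks diminish in cryo-TEM. If its polished face is grooved, I'll check that the cap survived before touching the current.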